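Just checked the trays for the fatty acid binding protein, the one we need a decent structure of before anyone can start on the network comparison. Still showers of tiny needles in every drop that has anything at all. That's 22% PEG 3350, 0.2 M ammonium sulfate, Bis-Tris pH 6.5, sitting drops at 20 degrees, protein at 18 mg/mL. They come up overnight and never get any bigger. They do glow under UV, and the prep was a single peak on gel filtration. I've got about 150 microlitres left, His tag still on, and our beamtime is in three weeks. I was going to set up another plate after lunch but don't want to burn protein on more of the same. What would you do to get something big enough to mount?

I'd microseed into drops with less protein and less PEG. Overnight showers mean too much nucleation, and those needles should make good seeds.

Spin the protein hard, then set up 24 drops with PEG 3350 at 12, 14, 16, 18, 20 and 22% against protein at 6 and 9 mg/mL, each seeded and unseeded, keeping salt and buffer unchanged. At 1 µL plus 1 µL, that uses only about 10 µL of your stock. Crush one drop of needles into 50 µL of its reservoir and dilute it 1:1,000 in the same solution. Let the drops equilibrate overnight, then streak the seeded set. Freeze the spare seeds.

Look after three days. Crystals only in seeded drops mean you've found the right zone. If they still shower, dilute the seeds another hundredfold, or lower the PEG if the unseeded drops shower too. A duplicate at 4 degrees is also cheap.

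If you get fewer but still thin needles, try an additive screen or seed into a fresh sparse matrix screen. Meanwhile, cleave the tag from about 50 µL if there's a protease site, and consider adding a slight excess of palmitate or oleate, since mixed bound lipids can hinder growth.

Test 20% glycerol in mother liquor as cryoprotectant early, and ask about microfocus, where needles 10 µm thick may suffice.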